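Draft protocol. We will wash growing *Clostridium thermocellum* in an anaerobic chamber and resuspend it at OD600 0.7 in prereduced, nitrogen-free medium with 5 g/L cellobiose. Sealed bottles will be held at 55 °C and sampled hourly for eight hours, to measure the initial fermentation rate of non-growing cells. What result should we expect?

Comments. Oxygen damage during washing is the obvious fear, but the chamber takes care of that.

More interesting is that a nutrient is withheld from cells that must keep working. Activity can fail amid abundant fuel when a supporting ingredient is missing. In this species, nitrogen omission eventually halts fermentation with about half the sugar unused, possibly because ammonium activates glycolytic enzymes. However, that slowdown takes about 24 hours to appear, and your last sample comes at eight. Expect cellobiose to fall and products to rise, with little growth.

1. Use the nitrogen-free medium as drafted.
2. Measure cellobiose, glucose, acetate, ethanol and lactate.
3. Calculate fermented cellobiose as moles consumed minus half the moles of glucose released.
4. Report each rate with its time interval.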